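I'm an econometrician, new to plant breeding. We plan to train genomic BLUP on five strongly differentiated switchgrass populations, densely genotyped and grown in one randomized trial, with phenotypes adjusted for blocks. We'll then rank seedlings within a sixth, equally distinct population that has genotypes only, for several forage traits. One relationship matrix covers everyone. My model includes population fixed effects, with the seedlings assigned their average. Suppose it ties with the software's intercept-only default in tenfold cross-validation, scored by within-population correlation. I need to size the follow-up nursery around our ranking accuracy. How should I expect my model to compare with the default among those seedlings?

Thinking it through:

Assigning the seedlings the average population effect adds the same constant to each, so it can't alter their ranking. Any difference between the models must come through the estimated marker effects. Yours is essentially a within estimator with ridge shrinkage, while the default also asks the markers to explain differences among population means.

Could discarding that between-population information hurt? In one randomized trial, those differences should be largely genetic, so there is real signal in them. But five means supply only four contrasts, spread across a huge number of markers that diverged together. Does the tie show that this diffuse signal is dispensable? Only if validation resembles your task. Random folds leave members of each test plant's population in training, and their information can swamp those four contrasts. If you were ranking more plants from those five populations, either model should do. Your seedlings have no such support, and alleles that separate the training populations may still segregate among them. Your fixed effects therefore risk discarding part of the little signal that transfers.

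So I'd expect your model probably to rank the seedlings less accurately. The size comes from limited experimental evidence: losses of several hundredths in correlation are plausible, occasionally much more. Findings are mixed between labs, so check this on your own data.

Leave out each whole population in turn, fit both models, and score within the omitted population for every trait. Use the intercept-only default unless yours wins consistently. Size the nursery from the lower end of those five accuracies, since the tenfold figure is probably optimistic.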